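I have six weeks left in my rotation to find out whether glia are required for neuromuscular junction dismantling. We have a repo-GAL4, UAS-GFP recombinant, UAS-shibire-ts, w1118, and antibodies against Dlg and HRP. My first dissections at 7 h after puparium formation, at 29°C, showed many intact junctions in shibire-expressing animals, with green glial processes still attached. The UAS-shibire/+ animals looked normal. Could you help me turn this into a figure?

Plotting shibire animals against UAS-shibire/+ is the natural choice, but it changes the driver chromosome too. GFP-marked repo-GAL4 can by itself leave around half of junctions arrested, with lingering glial processes. Both of your observations could arise without shibire. Evidence across stocks is sparse, so test yours now.

1. This week, cross the recombinant to UAS-shibire and to w1118, and cross UAS-shibire to w1118. Development at 18°C is too slow to leave controls until later.
2. Cross Gliotactin-GAL4 to w1118 as a possible replacement, if you can get it.
3. Move white prepupae from 18°C to 29°C together, and check developmental landmarks when dissecting at 7 h.
4. On A3 muscle 4, record postsynaptic arrest (unbroken Dlg around boutons, no filopodia) separately from presynaptic arrest (two or more distinct, linked HRP boutons).
5. Plot every genotype, and report experimental arrest minus the higher control, with an interval that groups junctions by pupa.

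If the recombinant alone arrests heavily, change drivers or start backcrossing. Extra dissections cannot enlarge the measurable effect.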